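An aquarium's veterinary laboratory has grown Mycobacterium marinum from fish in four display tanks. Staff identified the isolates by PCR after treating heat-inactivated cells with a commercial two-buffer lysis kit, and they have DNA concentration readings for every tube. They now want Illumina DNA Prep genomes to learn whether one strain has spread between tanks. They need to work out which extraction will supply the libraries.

Reads come from tagmented DNA, and tagmentation requires double strands. Alkaline kits separate strands, which suggests failure. However, what counts is the DNA remaining after purification, and with GenoLyse on tuberculosis cultures, enough evidently survives or re-forms to rival CTAB. Concentration cannot establish usability either, since Xpert buffer extracts can measure high and fail.

It follows that each reagent needs a functional test. Ethanol-precipitate the lysate, clean with an equal volume of AMPure XP beads, and screen with a roughly 600 bp mycobacterial PCR. Because success with M. marinum is unestablished, compare pilot libraries, mapping and depth against CTAB.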